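A hasty reader would conclude that the Rev protein of a horse virus must cluster to export any RNA from the nucleus, since a mutation that prevents clustering stops export. But that mutation also displaces Rev from the nucleus. Send it back, and short RNAs are exported again. An alteration that spoils an earlier step makes the later one look more necessary than it is.

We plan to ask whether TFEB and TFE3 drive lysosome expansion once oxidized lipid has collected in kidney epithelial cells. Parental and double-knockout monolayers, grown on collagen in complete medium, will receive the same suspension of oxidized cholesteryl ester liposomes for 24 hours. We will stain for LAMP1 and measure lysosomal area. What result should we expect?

This knockout also has an earlier step to spoil. Rev has to reach the nucleus, and our lipid has to reach the lysosome. We may therefore see less expansion in the knockout even if neither factor directs it, and credit them wrongly.

Fed TFEB/TFE3 double-knockout fibroblasts can accumulate less dextran and no detectable extra cholesterol from liposomes, probably through reduced pinocytosis. Reports are mixed, and in kidney cells this is only a suspicion. We have no targeting tag to repair delivery, so we adjust exposure:

1. Test a grid of doses and times with matched vehicle, including early samples and higher knockout doses.
2. Wash, and calculate load as treated minus vehicle cholesterol per milligram of protein. Confirm that labeled cargo reaches lysosomes.
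3. Compare lysosomal area at nontoxic concentrations that give equal loads.
4. If loads never overlap, record the question as unresolved.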